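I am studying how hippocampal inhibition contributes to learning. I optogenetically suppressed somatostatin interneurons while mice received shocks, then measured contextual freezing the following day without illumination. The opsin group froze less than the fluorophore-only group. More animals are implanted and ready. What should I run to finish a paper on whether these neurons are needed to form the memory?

Your priority is to see whether freezing returns when you suppress those neurons again. The circuit state during learning can become a requirement for retrieval, so testing without light can make a stored memory look absent. Findings across laboratories are mixed, so check this in your preparation.

1. Before conditioning, record three minutes without light and three with it to detect direct effects on freezing.
2. Train as before, adding opsin mice that receive shocks without illumination.
3. About 24 hours later, run shock-free sessions in both a clearly unfamiliar context and the training context, balancing which comes first. Each lasts seven minutes: two OFF, three ON and two OFF, with the original fibers and light settings.
4. Then measure natural recall without light in the training context.
5. For every mouse and context, calculate ON minus first OFF percent freezing, and compare with equally shocked and illuminated fluorophore controls.

If freezing rises and falls with the light in either context, and requires earlier pairing, a memory formed. Suggest impaired formation or consolidation only if all tests show poor recall, silencing is verified and controls learned.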